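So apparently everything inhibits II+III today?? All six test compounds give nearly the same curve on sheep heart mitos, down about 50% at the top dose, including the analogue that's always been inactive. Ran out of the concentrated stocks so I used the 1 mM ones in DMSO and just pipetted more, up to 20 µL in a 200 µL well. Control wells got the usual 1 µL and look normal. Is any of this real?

Probably not: it looks like a DMSO curve. Your top wells had 10% DMSO against 0.5% in the controls, which is enough to inhibit II+III substantially. Six matching curves, including the inactive analogue, point to the solvent they share.

- To confirm it, run DMSO alone at every volume you used today, with the same mitos and a final volume of 200 µL. It should reproduce the curve.
- For the repeat, make fresh concentrated stocks, dilute serially in DMSO and add 1 µL to every well. A 20 mM stock gives today's 100 µM top dose, solubility permitting. Include antimycin A and the inactive analogue as controls.
- If you're stuck with 1 mM stocks, stop at 5 µM with your usual 0.5% DMSO, or go to 20 µM with 2% in every well if the solvent series shows that's tolerated.

If DMSO alone does nothing, check whether the additions displaced substrate or enzyme, then look for cloudiness at the top doses and try the DMSO bottle used for those stocks.

Some real inhibition could be hiding underneath, but I wouldn't rescue IC50s by subtraction, since that much DMSO also changes how compounds partition into membranes. If any should have been strongly active at these doses, check its 1 mM stock before reusing it.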